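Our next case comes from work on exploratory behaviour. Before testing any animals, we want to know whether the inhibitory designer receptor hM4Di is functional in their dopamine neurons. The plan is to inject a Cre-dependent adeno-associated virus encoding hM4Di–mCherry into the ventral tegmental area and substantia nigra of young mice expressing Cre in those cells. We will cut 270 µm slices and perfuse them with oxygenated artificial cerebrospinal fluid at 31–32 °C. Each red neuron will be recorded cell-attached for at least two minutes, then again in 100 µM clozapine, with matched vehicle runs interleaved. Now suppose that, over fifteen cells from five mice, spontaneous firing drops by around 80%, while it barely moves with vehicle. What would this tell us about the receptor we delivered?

A working hM4Di receptor couples to Gi, opens potassium channels and slows firing, so an 80% fall is what we would hope to see. The interleaved vehicle runs tell us that neither the solvent nor drift during recording explains it. To credit the receptor, however, we also need clozapine to leave neurons without it largely unaffected.

Here the concentration matters. Clozapine activates hM4Di in the nanomolar range, and 100 µM is roughly a thousand times or more what we should need. At that level it will occupy native dopamine, serotonin, muscarinic, adrenergic and histamine receptors. We might take comfort from the fact that blocking D2 autoreceptors should, if anything, increase firing. But at tens of micromolar, clozapine also inhibits voltage-gated ion channels, including sodium and calcium channels of the kinds that sustain pacemaking. Those actions could push in the same direction as hM4Di and could plausibly account for much or all of the fall.

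Nothing in our design separates these explanations. Every recorded cell is red, and the vehicle runs remove all of clozapine's actions at once. Fifteen cells from five mice make the effect credible, but an off-target effect would be just as repeatable. The mCherry signal demonstrates expression without demonstrating signalling.

We should instead use a much lower concentration, roughly 0.1 to 1 µM clozapine or about 100 nM deschloroclozapine, and apply it identically to dopamine neurons from mice given an mCherry-only virus. Suppression confined to the hM4Di cells would be the evidence we need.

As it stands, the result tells us that 100 µM clozapine suppresses firing in these neurons. The receptor may well be functional, but this experiment does not establish it.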